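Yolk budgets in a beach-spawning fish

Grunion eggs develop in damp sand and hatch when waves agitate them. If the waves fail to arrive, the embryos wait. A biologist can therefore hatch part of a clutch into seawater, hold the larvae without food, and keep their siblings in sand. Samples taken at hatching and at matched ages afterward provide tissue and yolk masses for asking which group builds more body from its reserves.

Conversion efficiency is dry tissue gained divided by dry yolk lost. The ratio is meaningful only while yolk is the sole source of tissue, and withholding food does not guarantee this. A hatched fish with a working mouth can swallow microbes and particles that an enclosed embryo cannot reach.

Begin, therefore, with the guts of both groups. Photograph each specimen's underside through a dissecting microscope, dissect where the view is obscured, and give separate scores for yolk, foreign contents and feces. Sample early, because unfed frog larvae can fill their guts and defecate within two days while siblings on land stay laden with yolk. That evidence is qualitative and limited to one species, so whether grunion do likewise must be checked.

Calculate efficiency for each clutch and treatment over the period before ingestion, leaving gut contents out of both masses. Cleaning out older larvae cannot remove tissue already built from food. If the hatched fish pull ahead only after ingestion starts, conclude that they grew more in water, and that yolk use, feeding or both may be responsible.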